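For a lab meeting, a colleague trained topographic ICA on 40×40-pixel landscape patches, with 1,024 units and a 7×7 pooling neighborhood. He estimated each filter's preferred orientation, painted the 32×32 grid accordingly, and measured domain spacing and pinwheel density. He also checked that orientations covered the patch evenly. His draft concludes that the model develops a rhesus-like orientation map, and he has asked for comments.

The axes of his figure are grid indices, and nothing shows that receptive fields move smoothly along them. In a monkey, crossing V1 means moving steadily through the visual field. Topographic ICA orders its units by energy correlation and preserves position only within small neighborhoods, so widely separated clusters can place perpendicular orientations at one image location. His coverage check would miss this, as thorough mixing gives excellent coverage.

The main revision is a new figure. He should fit Gabors, remove units with mean absolute error greater than 12.5% of the filter's range, and expect to lose only a few percent. Each retained unit belongs at its fitted (x, y), with hue cycling once per 180° and no smoothing. The old figure can sit alongside, but the conclusion must rest on the new one.

For the statistics, he should partition orientation into K equal ranges for each of K = 4, 5 and 6. The M centers in a range go into a spatial histogram of B equal bins, with B approximately M. Writing p for each bin's proportion, the divergence from a regular lattice is D = Σ p log(pB), ignoring empty bins. He should report its percentile against 10,000 draws of M uniform points over the same area.

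A commonplace value means that no domains were detected, while one below the fifth percentile means that like orientations are more evenly dispersed than chance. Either undermines his conclusion. A large value may only reflect bunched centers, so he should also reshuffle orientations with positions held still. Synthetic domains with his unit count, patch size and realistic scatter will show whether the test is sensitive enough.

I anticipate failure, and wider pooling is unlikely to help, though the evidence is limited and his own run must decide. Spacing and pinwheel density should wait until then. Nor would failure make the model rodent-like, because rodent cortex lacks the domains his grid displays.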